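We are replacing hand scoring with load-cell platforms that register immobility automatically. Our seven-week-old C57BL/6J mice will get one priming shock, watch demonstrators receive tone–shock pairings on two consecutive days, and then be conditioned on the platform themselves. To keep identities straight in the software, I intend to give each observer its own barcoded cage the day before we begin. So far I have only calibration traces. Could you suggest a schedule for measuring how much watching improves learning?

Identify the mice by ear marks and leave them with their familiar cagemates. Living alone from just a day before observation can weaken a C57BL/6J observer's later fear acquisition. The animal itself freezes less, so a load cell will register the loss just as a human scorer would.

1. Maintain groups of about four for two to four weeks, apart from demonstrators. Move each group intact to a clean cage 24 hours before starting.
2. Prime and run observers individually, with waiting cagemates outside the room. Reunite them overnight.
3. After the second observation, hold each mouse alone for about 15 minutes, then deliver five tones and five pairings.
4. Calculate freezing as 100 × immobile time ÷ scored time, excluding shocks. Check the platform's threshold against video.
5. Compare trials 7–10 with those of identically housed and primed controls whose demonstrators heard only tones.

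The evidence on housing is thin, and the mechanism is unknown. To check it on your platforms, cross housing with observation and test the interaction.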